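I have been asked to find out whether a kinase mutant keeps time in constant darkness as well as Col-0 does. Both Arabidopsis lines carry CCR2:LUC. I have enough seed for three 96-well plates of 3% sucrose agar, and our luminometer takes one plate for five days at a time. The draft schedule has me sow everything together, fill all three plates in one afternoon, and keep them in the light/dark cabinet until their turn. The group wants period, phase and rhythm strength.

The waiting is what I need to change. Light/dark cycles spent in the wells can progressively weaken the rhythms recorded afterward in darkness. Just three could delay phase by about three hours and leave roughly a quarter of my seedlings impossible to fit. My later plates would wait longer still, and I could mistake a difference in tolerating the wait for a clock phenotype.

So I will book the three runs first and sow a separate batch about six days before each. Entrainment will finish on the growth plates. I will transfer late in the light period and start recording at that same dusk, with both genotypes on every plate.

If we later add a treatment that needs cycles in the wells, I will first try solvent controls with zero, one, two and three cycles, all the same age at recording. Then I will take the shortest workable stay and add seedlings to cover its failure rate.

For analysis, I will fit one common window of at least three cycles by FFT nonlinear least squares. Phase will come from the second circadian peak, and precision from the standard deviation of period.

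I must also keep the seedlings that fail to fit, since dropping them flatters the weaker line. I will report their percentage and give each a relative amplitude error (RAE) of 1. My inclusive mean is then (sum of fitted RAEs + number of failures) / total seedlings, with higher values meaning weaker rhythms.

Finally, I will check these measures and the damping of the traces against days in the wells, in case any run slips. The evidence comes from one laboratory, and confinement has not been clearly separated from age, so I would run that same pilot before assuming this holds in constant light or without sucrose.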